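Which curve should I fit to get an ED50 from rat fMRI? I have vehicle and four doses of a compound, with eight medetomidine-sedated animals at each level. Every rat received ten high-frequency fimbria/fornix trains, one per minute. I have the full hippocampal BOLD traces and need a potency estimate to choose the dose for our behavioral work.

**Best answer:** Most people would fit a sigmoid to the dose means, but those can mix two states. Roughly half of rats show a prolonged first hippocampal response, probably from afterdischarges, and their late responses are larger too. Uneven proportions can bend your curve even without train one.

Blind to dose, classify sessions by whether that first response recovers promptly. Then average trains five to ten per rat and fit within each adequately sized class. Report class counts and the pooled fit too, because dose could influence class membership and bias the separate curves.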